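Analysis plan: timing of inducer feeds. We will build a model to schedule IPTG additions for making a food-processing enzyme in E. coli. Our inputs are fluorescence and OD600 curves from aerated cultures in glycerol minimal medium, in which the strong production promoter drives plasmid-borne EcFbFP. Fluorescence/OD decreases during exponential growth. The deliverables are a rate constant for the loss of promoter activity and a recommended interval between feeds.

Before fitting any shutdown constant, we will repeat the aerobic time courses with YFP, keeping the promoter, vector, host, medium and IPTG levels unchanged. Strongly expressed EcFbFP can lose signal per biomass in minimal medium, especially with glycerol, while transcription holds steady. Degradation contributes, and flavin shortage is an unproven second cause. A direct fit could therefore prescribe feeds for a promoter that never slowed. We will also test iLOV, the preferred flavin reporter.

For each culture, c will be fluorescence/OD minus that ratio in nonexpressing cells. Where ln(OD) is linear in time, we will fit its slope μ and the slope s of ln(c). Net fluorescence production per biomass is c(μ + s), which still includes reporter losses.

The model will contain a shutdown term only if YFP also declines. If YFP stays level, we will treat activity as constant over that window, schedule no extra feeds within it, and investigate EcFbFP by Western blotting equal biomass from three exponential-phase times. Parameters will come from YFP, or from iLOV where the two agree.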